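**Scores that depend on a shared supply**

When several consumers draw on one limited resource, the performance of each reflects its competitors as well as its own quality.

An electrode can grow a gel by oxidizing a dissolved mediator that crosslinks a polymer. With live bacteria present and little mediator, current flows but hardly any gel forms, probably because the cells consume the oxidized mediator first.

Similarly, on a test strip that uses one antibody for both detection and capture, extra detector can weaken the line. It reaches the target first and probably fills the sites needed for capture. In both cases a sound component appears to fail.

**Worked case**

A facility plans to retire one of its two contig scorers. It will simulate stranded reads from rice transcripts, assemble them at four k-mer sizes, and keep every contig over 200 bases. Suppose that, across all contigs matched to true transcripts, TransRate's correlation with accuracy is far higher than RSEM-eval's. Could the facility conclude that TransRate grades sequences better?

Four assemblies of the same reads will contain nested contigs, all seeking the same support. Reads correspond to the mediator or the binding sites. A longer contig takes them, as the cells or detector probably do, and an accurate contig inside it drops to a bottom score. Because accuracy takes no account of redundancy, these rows can pull down one tool's correlation disproportionately. The facility might retire an equally good grader.

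The conclusion is therefore premature: the lead could vanish or reverse without those rows. Unlike a faint test line, however, a bottom score for redundancy is defensible, so the full result must stay. Flag TransRate's minimum scores and RSEM-eval's nonpositive ones, check their read counts, and recalculate on contigs flagged by neither. Present both analyses, each with its count and a paired bootstrap interval for the difference. The filtered one cannot stand alone, because it selects on the scores under test. TransRate wins overall only if it leads in both.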